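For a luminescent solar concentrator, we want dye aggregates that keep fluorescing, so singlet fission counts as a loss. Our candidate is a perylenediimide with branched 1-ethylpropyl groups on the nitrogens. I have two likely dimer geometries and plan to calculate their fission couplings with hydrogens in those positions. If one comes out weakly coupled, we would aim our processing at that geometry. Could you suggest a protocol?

A small coupling is the answer you hope for, so make sure it belongs to the real dye. With phenylethyl perylenediimide at slips near 3.2 Å lengthwise and 0.4 Å sideways, hydrogen or methyl caps depress the calculated coupling by about two fifths and barely disturb the excitation energies. The evidence does not extend to branched chains, but the same behaviour would make a lossy aggregate look better than it is.

Take your favoured geometry and build it both with hydrogen caps and with complete 1-ethylpropyl groups. Match the slips and spacing, prepare the monomers as you intend to for the final work, and calculate both couplings at a single affordable level. Judge the difference as a fraction of the coupling, because a few meV matter when the value is small.

If hydrogen is close enough, keep it for that geometry. If not, test ethyl and then restore more of the chain until the values match. Do likewise for the second geometry, and prefer one on coupling grounds only when the gap exceeds the trimming error.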